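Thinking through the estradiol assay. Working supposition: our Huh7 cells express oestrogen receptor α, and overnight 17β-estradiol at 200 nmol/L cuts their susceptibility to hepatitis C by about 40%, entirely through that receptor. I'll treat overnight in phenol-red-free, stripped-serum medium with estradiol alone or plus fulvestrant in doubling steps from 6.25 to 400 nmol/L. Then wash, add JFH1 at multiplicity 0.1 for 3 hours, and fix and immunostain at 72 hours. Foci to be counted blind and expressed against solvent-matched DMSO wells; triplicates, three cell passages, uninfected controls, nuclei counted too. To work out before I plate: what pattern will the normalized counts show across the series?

Your series depends on how well fulvestrant competes with 200 nmol/L estradiol, which saturates the receptor. The two have broadly comparable affinities, so the ratio matters more than fulvestrant's low-nanomolar potency on its own. You span about 1:32 to 2:1, which by simple competition displaces very little estradiol at the bottom and roughly two-thirds at the top. Fulvestrant also promotes receptor degradation overnight, which should strengthen the reversal, while spare receptors could weaken it. This leaves the midpoint and completeness of rescue uncertain, but your range should reveal the trend.

Fulvestrant might also change infection by itself. To mimic or hide the rescue, it would need to shift counts by tens of percent. In stripped, phenol-red-free medium there should be little background oestrogen signalling to block, and submicromolar exposure followed by washing makes a large off-target effect unlikely. Your nuclear counts will reveal appreciable cell loss. A set of wells with 400 nmol/L fulvestrant alone would check this directly, and I would expect it to read near 100%.

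You should see a dose-dependent recovery from about 60% of the DMSO count with estradiol alone towards 100%. As rough estimates, expect 60–70% at 6.25–25 nmol/L fulvestrant, a clearer climb across 50–200 nmol/L, and 80–100% at 400 nmol/L, without a systematic overshoot. Nuclear counts should stay level and uninfected wells should have no foci. If the top dose falls somewhat short of full recovery, that is still consistent with an entirely receptor-mediated effect, because you have only a twofold excess of antagonist.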